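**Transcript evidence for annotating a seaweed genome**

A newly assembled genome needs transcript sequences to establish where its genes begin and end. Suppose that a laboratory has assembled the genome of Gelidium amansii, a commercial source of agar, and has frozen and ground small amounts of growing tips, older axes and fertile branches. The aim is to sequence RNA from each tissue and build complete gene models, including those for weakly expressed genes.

Scarce or fragmented RNA leaves gene models incomplete, so annotation begins with matching the extraction to the algal lineage. For agar-forming reds, the first choice is guanidine lysis with silica column purification. Frozen powder, 150–200 mg at a time, is vortexed in the lysis solution and centrifuged. The clarified liquid is mixed with ethanol and applied to the column, which is washed, dried and eluted. DNase then removes genomic DNA that could be mistaken for transcripts.

Selecting CTAB and lithium chloride merely because a tissue is high in polysaccharide is costly here. Recovery is commonly lower by a factor of four or more, and integrity is generally worse, probably because prolonged handling and precipitation sacrifice RNA. That approach belongs chiefly with brown algae, where phenolics and viscous alginate hamper columns.

This guidance has a narrow evidence base and does not extend automatically to carrageenan-forming reds. Three trial extractions from one powder should precede the main work. Adequate preparations combine sufficient quantity with a 28S/18S ratio no lower than 1.0.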